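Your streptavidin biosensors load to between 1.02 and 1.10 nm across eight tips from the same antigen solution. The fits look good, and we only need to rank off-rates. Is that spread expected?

Yes, that's normal. A range of 1.02 to 1.10 nm is only about 4% either side of the midpoint, which is good tip-to-tip consistency. It won't affect your ranking, because the off-rate comes from how quickly the signal decays rather than its starting height.

With good fits, go ahead and rank the reference-subtracted data using the same dissociation window throughout. If your best binders lose less than about 5% of their signal in that window, treat them as tied, and extend dissociation to 20 to 30 minutes if you need to separate them.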